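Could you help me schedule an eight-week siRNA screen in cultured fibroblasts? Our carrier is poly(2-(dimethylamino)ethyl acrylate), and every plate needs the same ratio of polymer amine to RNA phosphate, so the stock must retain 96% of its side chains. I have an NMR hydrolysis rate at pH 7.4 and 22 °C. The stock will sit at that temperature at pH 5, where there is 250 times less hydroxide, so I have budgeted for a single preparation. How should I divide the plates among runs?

Schedule runs around fresh stock every two days, provisionally. Hydrolysis of this polymer does not track bulk hydroxide: pH 5 slows the fast opening phase only about sixfold to sevenfold, so one stock would drift during your screen.

Your budget is B = −ln(0.96) = 0.041, less existing hydrolysis. Dividing by an estimated initial rate of 0.016 per day gives about 2.5 days. Before fixing dates, measure release in your pH 5 formulation, several times on day one and daily for a week. Fit early and late rates separately, and charge the early loss against the budget first.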